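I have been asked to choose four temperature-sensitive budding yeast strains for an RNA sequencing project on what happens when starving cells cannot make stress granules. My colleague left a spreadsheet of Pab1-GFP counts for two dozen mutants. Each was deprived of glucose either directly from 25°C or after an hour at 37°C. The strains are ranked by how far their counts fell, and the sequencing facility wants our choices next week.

Before I trust that ranking, I need to know what wild type does. Sixty minutes at 37°C can block much of the granule response unaided, so I could end up sequencing four strains with no assembly defect. Subtracting a wild-type value afterward won't help if everything is near the floor.

I'll need fresh counts with less heat. I don't know when suppression starts in our medium, so I'll take wild type through the assay after 0, 10, 20, 30 and 60 minutes of warming. If it struggles, I'll trim the time or temperature. Starvation stays at 10 minutes, since waiting lets granules resolve.

Provided the pilot allows it, candidates will get 10 minutes in prewarmed 37°C medium before their warm glucose-free wash, with fed and 25°C samples alongside. I'll count at least 100 cells per sample blind, in three biological replicates, and subtract fed percentages from starved ones.

I'll nominate only strains that lose clearly more induction than wild type, and use that same shift for sequencing. The others remain undecided pending an hour at 33°C and an inactivation check.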